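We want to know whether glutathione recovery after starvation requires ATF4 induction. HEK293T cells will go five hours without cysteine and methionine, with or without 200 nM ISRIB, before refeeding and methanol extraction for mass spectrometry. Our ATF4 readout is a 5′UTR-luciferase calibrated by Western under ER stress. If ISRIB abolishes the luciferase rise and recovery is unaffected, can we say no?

An argument from "nothing changed" needs the input to be truly gone, and you'd be judging that with a gauge calibrated for another treatment. A gauge that follows just one stage of production can read zero under new conditions while product still builds up.

Here the product is ATF4, and a reduced amount might support normal recovery. You would then dismiss a requirement that you never tested.

ISRIB can erase the reporter response to cysteine/methionine withdrawal while suppressing endogenous ATF4 incompletely. Why is uncertain, though the smaller reporter response probably matters. Just before refeeding, take both Western and luciferase samples from starved and fed cells, with and without drug, plus a tunicamycin pair to show a full block. Quantify inhibition separately for each readout. If the band stays elevated, say only that recovery tolerates a partial loss of ATF4.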